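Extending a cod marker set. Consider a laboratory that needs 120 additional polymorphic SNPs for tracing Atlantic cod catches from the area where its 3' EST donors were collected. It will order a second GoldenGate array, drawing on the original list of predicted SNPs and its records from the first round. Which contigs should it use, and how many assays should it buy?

Fill the array from untried contigs and those whose assay failed, and leave previously monomorphic contigs until last. Require at least four reads and a minor allele frequency above 25%, and switch to another SNP on each failed contig. Untried and failed contigs deserve equal priority, as both return about one marker per two assays. Monomorphic contigs return about one per three, so treating all earlier disappointments alike wastes either candidates or slots. Obtaining 120 markers from monomorphic contigs would take around 360 assays. Buy about 240 from the preferred groups instead.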